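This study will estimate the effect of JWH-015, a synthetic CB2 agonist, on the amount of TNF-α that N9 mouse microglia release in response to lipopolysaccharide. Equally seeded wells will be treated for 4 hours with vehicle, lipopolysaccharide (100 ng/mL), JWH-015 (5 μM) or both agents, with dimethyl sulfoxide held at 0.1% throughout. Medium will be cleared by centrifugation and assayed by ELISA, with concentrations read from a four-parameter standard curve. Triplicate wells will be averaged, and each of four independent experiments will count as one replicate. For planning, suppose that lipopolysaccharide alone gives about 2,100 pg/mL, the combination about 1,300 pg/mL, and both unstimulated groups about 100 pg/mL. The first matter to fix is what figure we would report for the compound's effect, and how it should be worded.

The quantity of interest is the TNF-α released in response to lipopolysaccharide, so each stimulated group will be corrected using its own unstimulated control. The response is 2,100 − 100 = 2,000 pg/mL without JWH-015 and 1,300 − 100 = 1,200 pg/mL with it, a reduction of 800 pg/mL, or 40%.

Could the fall simply reflect fewer living cells? That would require losing roughly two-fifths of the secreting population early in a four-hour exposure, which is unlikely at 5 μM. Seeding and solvent are matched, and four hours leaves little time for differences in growth.

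We will calculate the percentage within each experiment and report the mean with a 95% confidence interval based on four replicates, alongside the raw concentrations. The wording will name the compound, since its effect is what this design measures. On the planning figures, it will read: "JWH-015 (5 μM) reduced lipopolysaccharide-induced TNF-α release from N9 microglia by about 40% over 4 hours, from 2,000 to 1,200 pg/mL above baseline (four independent experiments)."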